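Doubled NMR signals after joining two amino esters might suggest impure starting materials. In fact, prolonged heating with excess base can turn pure ones into a mixture of diastereomers, probably by reversibly removing protons at their stereocentres. Variety in the result can be created by the procedure, when its conditions reach more of the molecule than intended.

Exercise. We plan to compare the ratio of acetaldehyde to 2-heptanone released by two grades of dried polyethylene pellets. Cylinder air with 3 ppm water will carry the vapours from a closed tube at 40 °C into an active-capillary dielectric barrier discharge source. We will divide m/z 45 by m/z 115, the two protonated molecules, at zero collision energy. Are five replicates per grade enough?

Solution. The ratio presumes that an energetic step preserves each compound's identity. If it converts one into something resembling the other, every replicate inherits the error. Here the discharge acts as the hot base, and the ketone as the susceptible ester. Its main fragments include m/z 45, so the numerator rises while the denominator collapses. We could report abundant acetaldehyde where there is none.

No number of replicates is enough yet. In such dry air, the source chiefly protonates through m/z 29, probably N₂H⁺, rather than attaching NO⁺. Small ketones disintegrate almost completely, much as in collision-induced dissociation.

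Humidify three quarters of the flow with pure water and equilibrate for at least eight minutes. Check that pure 2-heptanone gives negligible 45, then calibrate both compounds and choose the replicate number from their scatter at constant humidity.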